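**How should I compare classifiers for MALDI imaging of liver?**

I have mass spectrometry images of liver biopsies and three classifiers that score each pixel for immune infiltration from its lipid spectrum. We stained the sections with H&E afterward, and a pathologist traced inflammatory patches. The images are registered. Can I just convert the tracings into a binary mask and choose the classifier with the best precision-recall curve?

**Best answer:** First have another pathologist blindly grade the untraced locations that any classifier scores highly. Shuffle those H&E crops among an equal number of random locations and some traced ones, hiding all scores and group identities. Whatever the instrument, hand tracings can leave out entire dense infiltrates, so your mask could punish the classifier that finds them. Grades above the random controls and similar to the traced controls point to omissions, whereas background grades suggest classifier errors. Correct only reviewed locations, and treat the comparison as unsettled if the winner changes.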